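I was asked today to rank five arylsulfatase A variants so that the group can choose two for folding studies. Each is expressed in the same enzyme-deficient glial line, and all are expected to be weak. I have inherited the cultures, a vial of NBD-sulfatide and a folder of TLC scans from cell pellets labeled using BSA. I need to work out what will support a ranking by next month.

Sulfatide carries a negative charge, so it can be delivered much as DNA is. FuGENE HD should give me around three to four times the loading that BSA does, which matters when every variant makes little product. Most fluorescent product also ends up outside the cells. Those pellet scans therefore show a small share of an already small signal, and I shouldn't rank from them.

I'll start again with subconfluent 35 mm dishes. Each gets 5 nmol NBD-sulfatide, dissolved in 1.5 µL methanol and then mixed with 1.5 µL FuGENE HD. I won't substitute our Lipofectamine 2000, because the particular reagent matters. After 6 hours at 37 °C, I'll wash and chase for 18 hours in phenol red-free medium.

That medium is my main sample. I'll recover its lipids on C18, separate them by TLC beside standards, and quantify labeled galactosylceramide and fatty acid against deficient and wild-type controls.

The uptake benefit isn't established for our line, so first I'll check viability and label per milligram of protein with each carrier. Surface-bound lipid would inflate that number, so I'll also look for fluorescent perinuclear vesicles.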